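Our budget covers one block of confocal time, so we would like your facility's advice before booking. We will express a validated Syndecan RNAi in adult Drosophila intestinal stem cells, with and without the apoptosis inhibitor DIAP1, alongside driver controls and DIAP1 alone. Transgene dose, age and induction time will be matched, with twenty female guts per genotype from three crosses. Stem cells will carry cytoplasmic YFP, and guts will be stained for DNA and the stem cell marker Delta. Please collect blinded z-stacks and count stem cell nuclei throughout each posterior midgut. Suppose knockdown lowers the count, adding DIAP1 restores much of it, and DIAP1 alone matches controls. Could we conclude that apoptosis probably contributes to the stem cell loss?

DIAP1 inhibits caspases, so restoring stem cells with it points toward apoptosis, unless the count could recover for another reason. A second UAS transgene might dilute GAL4 and weaken the RNAi, but transgene dose is matched, so the knockdown faces the same competition with or without DIAP1. Matching age and induction time likewise gives both groups equal opportunity to lose cells.

Could DIAP1 simply add stem cells, offsetting an unrelated loss? Caspases have roles in proliferation and differentiation as well as death. However, an independent increase large enough to replace much of the deficit should also appear with DIAP1 alone, and that group matches controls. A nonlethal caspase function operating only after Syndecan loss remains conceivable, but it is the less economical explanation, and the word "probably" leaves room for it.

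Next I wonder whether the cells could be present but missed. Syndecan depletion might alter cell shape, position or Delta staining. Stacks through the whole posterior midgut should capture displaced or unevenly distributed cells, while cytoplasmic YFP and DNA show cell bodies independently of Delta. The same channels would reveal lobed or doubled nuclei within one cell. Even if some rescued cells were abnormal, their persistence only when caspases are inhibited would still suggest that they are otherwise eliminated.

The absence of a direct death stain does not trouble me much. Dying gut cells are cleared quickly, so a snapshot can miss substantial apoptosis, whereas the surviving number reflects loss over the whole induction. Twenty guts per genotype from three crosses, scored blind, should reasonably distinguish a large rescue from variation among flies or vials.

Yes, that outcome would support the conclusion that apoptosis probably contributes to the stem cell loss. I am fairly confident in that reading, which does not require apoptosis to explain all of it. Book the confocal block and go ahead as planned.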